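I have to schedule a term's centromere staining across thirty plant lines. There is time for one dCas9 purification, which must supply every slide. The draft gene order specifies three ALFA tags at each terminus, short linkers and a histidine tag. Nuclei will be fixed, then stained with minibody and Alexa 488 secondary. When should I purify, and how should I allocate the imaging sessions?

Before filling in dates, I notice that the whole term inherits one choice: how many detector sites each probe molecule carries. Keeping that number low feels safe for the protein, but if it can tolerate more, the caution is paid for in every image.

Our draft gives dCas9 six tags altogether, which yields about half the signal it could. I would need roughly double the green exposure, and might score faint centromeres as absent. Changing proteins midway would also spoil brightness comparisons between lines.

So the gene order gets fixed first. With two antibody layers, the gain is close to proportional from three tags to twelve, and six at each terminus are about twice as bright as three. The short linkers can stay, but contribute nothing measurable. I won't stretch to twelve at each terminus, where labelling weakens and background rises. I'll order six plus six, purify once, and use the first session to titrate antibodies against a no-guide control. The exposure from that session will set the remaining bookings.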